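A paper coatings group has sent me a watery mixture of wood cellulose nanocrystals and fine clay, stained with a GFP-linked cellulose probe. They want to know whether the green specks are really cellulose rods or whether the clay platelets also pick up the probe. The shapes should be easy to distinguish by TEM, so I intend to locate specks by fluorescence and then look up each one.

If the grid dries from plain water between my two images, rods and platelets could slide together, and I might credit the signal to the wrong particle. I'll anchor them first in 1% gelatin, which keeps cellulose crystals spread out, glowing and visible by TEM.

That means mixing dilute sample with an equal mass of 2% gelatin, warming for 15 minutes at 45 °C, cooling, loading a finder grid and blotting. Fluorescence comes promptly, followed by dry, unstained TEM. I can't assume clay stays put too, so I'll check that neighboring specks keep their layout.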